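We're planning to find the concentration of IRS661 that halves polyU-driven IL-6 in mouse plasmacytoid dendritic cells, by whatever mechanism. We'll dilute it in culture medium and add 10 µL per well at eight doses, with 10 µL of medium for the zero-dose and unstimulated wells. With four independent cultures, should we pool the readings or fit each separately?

Either way, the whole curve hangs on its reference wells, and a reference that acts on cells moves the halfway point. That is a real hazard with IRS661. Its customary 15-mer control can induce cytokines alone at 1 µM and raise polyU-driven IL-6, inflating apparent inhibition, which is why specificity experiments need an equimolar scramble tested with and without agonist.

But that error requires something active in the reference, and yours receives only the medium that every other well gets.

Analyse as usual. Subtract each culture's unstimulated baseline, normalise to its zero-dose wells and fit its curve separately. Then report the geometric mean of the four halving concentrations, with a confidence interval.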